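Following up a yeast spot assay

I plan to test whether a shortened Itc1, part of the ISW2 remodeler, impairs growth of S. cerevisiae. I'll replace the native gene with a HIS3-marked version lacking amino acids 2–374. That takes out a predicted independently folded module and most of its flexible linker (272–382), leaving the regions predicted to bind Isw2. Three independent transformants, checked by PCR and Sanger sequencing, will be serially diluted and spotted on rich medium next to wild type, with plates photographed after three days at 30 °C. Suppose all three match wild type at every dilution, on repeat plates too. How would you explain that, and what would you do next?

Let's follow a cell that has just taken up the construct. Over several divisions it dilutes out full-length Itc1, so by the time we spot it, it has only the shortened version. It then sits at 30 °C with plenty of food. Some nucleosomes may be misplaced and some genes derepressed, but yeast grows well in these conditions even without Itc1 or Isw2. We are therefore mainly asking whether the truncation does something worse than absence, such as making a misregulated remodeler.

Could the cell destroy the protein before it does harm? Its level would have to fall substantially. We have removed a whole predicted module, cut within a flexible linker and kept the Isw2-binding regions, which is a design likely to preserve folding. Degradation is possible, but normal growth gives us no reason to invoke it.

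Could a sick cell have acquired a suppressor while forming its colony? We would need severe toxicity followed by complete rescue in all three isolates, with the sequenced allele intact. That becomes credible if correct transformants were unusually scarce or began as tiny colonies, but nothing described suggests it.

So we take the result as it stands: residues 2–374 are not needed for normal growth on rich medium at 30 °C, and this allele shows no detectable toxicity. The likeliest explanation is that the cell tolerates whatever ISW2 activity it has lost, so we cannot yet say the complex works. Next we would compare wild type, the truncation and itc1Δ by MNase mapping of nucleosomes at ISW2 targets, with a western blot and Isw2 co-immunoprecipitation to check abundance and assembly. If the complex assembles but its nucleosome positions resemble the null, the module is needed for remodeling or targeting. If they resemble wild type, it is dispensable there too.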